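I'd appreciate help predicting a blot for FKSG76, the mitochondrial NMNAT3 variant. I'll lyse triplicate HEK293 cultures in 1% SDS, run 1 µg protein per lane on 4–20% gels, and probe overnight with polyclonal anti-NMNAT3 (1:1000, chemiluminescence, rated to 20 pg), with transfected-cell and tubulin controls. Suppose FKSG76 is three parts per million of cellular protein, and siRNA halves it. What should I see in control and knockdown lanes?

Let's start with how much target goes into a lane. One microgram is a million picograms, so three parts per million gives us 3 pg of FKSG76 in the control and 1.5 pg after knockdown. Against a 20 pg detection limit, we're about sevenfold and thirteenfold short, before any transfer losses.

Could we be losing the protein during extraction? That's unlikely, because 1% SDS dissolves mitochondria well. The difficulty is that all the other cellular protein dilutes it within our small load. The antibody's rating is approximate, but we'd need it to perform about seven times better just to glimpse the control, and better still to measure a halving. We shouldn't count on an overnight incubation to deliver that.

Our controls won't warn us, either. Tubulin is thousands of times more abundant, and transfected cells will probably make far more than 20 pg of FKSG76 per microgram. Both can look excellent while the endogenous protein stays invisible. With a polyclonal antibody we might also see an unrelated band near the expected size, and its failure to fade would tell us nothing about the siRNA.

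So we should expect no specific band in either the control or the knockdown lanes, with tubulin throughout and a clear band in the transfected lane. That would show neither that FKSG76 is absent nor that silencing failed. To see the difference, we need about 13 µg just to bring the knockdown to the threshold. Loading 30 to 40 µg would give us 90 to 120 pg in the control and 45 to 60 pg after knockdown. If background is troublesome, we can enrich mitochondria and use a mitochondrial loading control. A dilution series of recombinant protein in lysate will confirm the real detection limit and the linear range.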